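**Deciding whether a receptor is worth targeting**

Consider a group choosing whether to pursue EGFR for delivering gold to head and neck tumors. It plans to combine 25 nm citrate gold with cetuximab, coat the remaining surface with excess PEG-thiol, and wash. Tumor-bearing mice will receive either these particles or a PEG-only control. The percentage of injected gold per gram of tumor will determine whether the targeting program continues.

This comparison tests targeting only if the injected particles carry antibody. Unmodified cetuximab can be undetectable after backfilling and washing, leaving both groups with essentially the same material. Equal uptake could then end a program whose premise was never tested.

Laboratories differ in their results with adsorption, so check a pilot batch before dosing. After adding antibody, finish half with PEG-thiol and half with Tween-20. Wash both and apply them to EGFR dot blots alongside antibody-free particles.

The alternative is a sulfur-terminated linker, which retains about half the input. React the IgG with 5 kDa OPSS-PEG-SVA at 2.5 linkers per protein in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Mix 10 IgGs per particle with bare gold for two hours at 4 °C, since higher inputs may cause aggregation. Backfill with a large excess of 5 kDa methoxy-PEG-thiol overnight at 4 °C, and wash by centrifugation.

If both pilot halves bind well, dose with the adsorbed conjugate. If the backfilled half fails, make the linked conjugate, confirm binding, and base the program decision on those particles.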